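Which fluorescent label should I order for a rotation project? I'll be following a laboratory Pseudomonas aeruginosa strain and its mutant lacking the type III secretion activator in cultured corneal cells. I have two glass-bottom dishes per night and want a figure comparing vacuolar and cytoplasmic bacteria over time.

Most people would put arabinose-induced pBAD-GFP in both. In PAO1, however, that combination lowers effector secretion in broth, and fewer bacteria show cytoplasmic spread in corneal cells than with a type III secretion promoter-GFP reporter, despite similar host killing. The activator mutant stays in vacuoles, so your figure would likely underplay the difference.

Order the reporter for wild type, as a precaution if yours isn't PAO1. The mutant can't activate it, but can use pBAD-GFP. Caption the wild-type panels as showing only bacteria expressing the secretion system.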